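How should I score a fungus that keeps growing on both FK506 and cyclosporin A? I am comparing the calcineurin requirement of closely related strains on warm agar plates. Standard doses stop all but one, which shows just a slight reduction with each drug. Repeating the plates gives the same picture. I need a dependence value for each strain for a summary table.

Most people divide treated growth by vehicle growth and trust the answer when two drugs agree, but this assumes that calcineurin is fully inhibited in every strain. FK506 needs FKBP12, cyclosporin A needs cyclophilin A, and both need to get in and stay in. One strain can blunt both while its relatives succumb. Your value is therefore probably a minimum, and a knockout is likely to look sicker.

Make two independent catalytic subunit knockouts per strain. Spot fivefold dilutions beside the parents, with and without drugs, for 48 hours at 24°C and 37°C. Tabulate untreated knockout against untreated parent, counting n missing spots as about 5^n-fold and allowing for defects at 24°C.

Add a column for triplicate shaken cultures followed for up to 96 hours. Plates can flatter even a knockout, whose lead over other knockouts may disappear in liquid.

This pattern has not been widely tested, so check whether your knockout really grows worse than its drugged parent. If drugs also impair the knockout, off-target effects could invalidate that minimum.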